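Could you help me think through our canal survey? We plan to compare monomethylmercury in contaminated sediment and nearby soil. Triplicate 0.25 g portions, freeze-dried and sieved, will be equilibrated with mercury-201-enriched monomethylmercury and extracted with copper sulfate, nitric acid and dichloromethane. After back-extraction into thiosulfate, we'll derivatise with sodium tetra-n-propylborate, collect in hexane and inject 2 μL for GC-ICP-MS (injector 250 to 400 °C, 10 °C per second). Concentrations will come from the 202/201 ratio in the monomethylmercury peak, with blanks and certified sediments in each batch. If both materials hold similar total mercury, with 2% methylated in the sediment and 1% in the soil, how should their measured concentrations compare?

Acidic copper extraction into dichloromethane is essentially a sediment method. It relies on copper and acid releasing methylmercury from sulfur binding sites, on the spike mixing with the released pool, and on little new methylmercury forming during preparation. The question is whether soil and contaminated sediment both meet those conditions.

Soil is usually more oxidised and may contain more humic matter, so its recovery could differ. However, methylmercury binds mainly to reduced sulfur groups in both materials, and the same chemistry displaces it. Once the spike has equilibrated, losses in extraction, thiosulfate transfer, propylation or the hot injector affect both isotopes equally. Erasing a twofold difference would require about half the sediment's methylmercury to remain inaccessible while all the soil's exchanged, which is unlikely in small, sieved portions under this treatment.

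The more serious possibility is methylation of native inorganic mercury, which would add mercury-202 to the peak without being corrected by the spike. Its importance depends on the methylated fraction, and here inorganic mercury exceeds methylmercury only about 50-fold in the sediment and 100-fold in the soil. A rough allowance of 0.01–0.05% conversion would inflate the sediment result by 0.5–2.5% and the soil result by 1–5%, leaving a ratio of at least 1.95. Reducing it to 1.5 would take about 1% conversion in both. That is implausible with this mild extraction, and the dichloromethane step leaves most inorganic mercury behind before it can meet the propylating reagent or injector.

The sediment should therefore measure about twice the soil's monomethylmercury concentration on a dry-weight basis. At 10 mg/kg total mercury, for example, the results should be near 200 and 100 μg/kg as mercury. Different recoveries may change the peak sizes, but should leave that comparison intact.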